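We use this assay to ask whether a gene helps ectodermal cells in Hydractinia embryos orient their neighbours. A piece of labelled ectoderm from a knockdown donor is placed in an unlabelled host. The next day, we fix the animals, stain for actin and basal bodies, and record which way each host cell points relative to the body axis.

Host polarity can respond to how a graft has healed, whatever genes it expresses. In Clytia, a poorly integrated graft can become an aboral pole and turn distant cells without any candidate knockdown. That evidence is thin and may not transfer, so check your own controls.

1. Prepare plenty of grafts lacking only the knockdown, because a few can miss an intermittent artefact.
2. Collect deep actin stacks without compression, because flattening hides bumps.
3. Keep basal bodies hidden to avoid bias. Using ungrafted ectoderm as your reference, flag protrusions, radial rosettes and smooth borders ringed by elongated cells.
4. Infer gene function only from flush, unflagged grafts. Report the flagged fraction per treatment, since knockdown might impair healing.
5. Record distance from the oral Wnt3 source, whose proximity can mask reversal in Clytia.
6. Calculate atan2(Δy, Δx) from apical centroid to basal body, and compare oral, lateral and aboral sectors across embryos. The flanks matter because Clytia's artefact is radial, whereas its core polarity knockdowns reverse aboral neighbours and spare the rest.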